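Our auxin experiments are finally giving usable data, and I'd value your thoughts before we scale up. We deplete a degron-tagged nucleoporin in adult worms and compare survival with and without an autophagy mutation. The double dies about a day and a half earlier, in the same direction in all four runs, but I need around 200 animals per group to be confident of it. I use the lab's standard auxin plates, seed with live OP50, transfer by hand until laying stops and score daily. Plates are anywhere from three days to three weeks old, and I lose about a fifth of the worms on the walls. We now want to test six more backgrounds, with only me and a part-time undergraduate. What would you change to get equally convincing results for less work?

I'd fix plate age first, then check the auxin dose. Auxin loses activity with storage and light, so your plates may give uneven depletion, spreading out deaths and raising the numbers you need.

- Pour from one auxin lot, store plates dark at 4°C, and use them within a week or so. Seed a fixed two days before use and start all worms at the same age. If the nucleoporin is fluorescently tagged, compare depletion on old and fresh plates now.
- If both strains die quickly, depletion may be too severe for autophagy to buffer, narrowing your gap. Less auxin isn't certain to help, so compare your standard dose with a tenth, a hundredth and none. Switch only if the gap grows relative to the spread of deaths enough to justify a longer assay.
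- Reduce wall losses with a central lawn and a palmitic acid ring (10 mg/ml in ethanol) around the edge.
- Replace transfers with 25 to 50 µM FUdR from late L4. It can alter survival in some genotypes, so confirm that your gap persists, and keep transferring if it doesn't.
- Score every other day until just before deaths usually begin, then daily. Have the undergraduate pour and code plates so you score blind.

Pilot these changes on your existing pair, then recalculate the sample size. Cutting the standard deviation by 30% roughly halves the animals needed, but wait for that evidence before dropping to 100.

Run the six backgrounds in two sets, each with your reference pair, spreading animals over three independent runs and stratifying the analysis by run. Include no-auxin groups to catch backgrounds that are simply short-lived, and confirm only the hits without FUdR.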